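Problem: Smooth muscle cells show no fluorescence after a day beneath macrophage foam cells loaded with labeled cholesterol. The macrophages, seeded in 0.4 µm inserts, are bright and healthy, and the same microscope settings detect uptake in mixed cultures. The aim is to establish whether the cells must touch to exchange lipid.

Blank recipients are usually taken to mean that contact is required, but the insert may also block large vesicles or lipid droplets. Repeat it alongside unfiltered conditioned medium. Culture washed, labeled macrophages without dye for about 24 hours, then spin their medium at 300 × g for five minutes. Apply it fresh and cell-free, including floating lipid, at matched cell ratios. Uptake above a final-wash control shows that contact is unnecessary. The size explanation remains tentative, so check whether 0.4 µm filtration removes the activity.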